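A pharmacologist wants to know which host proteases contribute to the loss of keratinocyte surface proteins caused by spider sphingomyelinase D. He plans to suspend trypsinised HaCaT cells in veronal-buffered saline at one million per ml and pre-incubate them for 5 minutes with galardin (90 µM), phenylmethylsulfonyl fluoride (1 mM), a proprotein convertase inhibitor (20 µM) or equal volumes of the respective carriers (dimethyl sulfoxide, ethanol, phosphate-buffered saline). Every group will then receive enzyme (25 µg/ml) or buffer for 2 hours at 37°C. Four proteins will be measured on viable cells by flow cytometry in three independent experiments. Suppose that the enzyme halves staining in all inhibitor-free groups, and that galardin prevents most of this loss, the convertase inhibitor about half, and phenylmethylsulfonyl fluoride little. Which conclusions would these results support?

Sphingomyelinase D cleaves lipids, so a loss of surface protein that protease inhibitors prevent points to the cell's own proteases. Galardin broadly inhibits metalloproteases, including the ADAM sheddases. Proprotein convertases such as furin activate several of these by removing their prodomains, while phenylmethylsulfonyl fluoride inhibits many serine proteases.

Dimethyl sulfoxide and ethanol can affect membranes and enzymes, so could a carrier account for the protection? It would have to reduce the loss when given alone. Each carrier is tested at a matching volume, and the enzyme halves staining in all of them, just as with saline. The protection can therefore be assigned to the inhibitors.

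The results would support metalloproteases as the main mediators of the loss, consistent with shedding of the four proteins from the cell surface. They would also support a contribution from proprotein convertases, plausibly through activation of those metalloproteases, although the inhibitors alone do not establish that order or identify individual enzymes. Serine proteases sensitive to phenylmethylsulfonyl fluoride appear to contribute little under these conditions. The pharmacologist can conclude that the loss is largely metalloprotease-dependent and partly convertase-dependent.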